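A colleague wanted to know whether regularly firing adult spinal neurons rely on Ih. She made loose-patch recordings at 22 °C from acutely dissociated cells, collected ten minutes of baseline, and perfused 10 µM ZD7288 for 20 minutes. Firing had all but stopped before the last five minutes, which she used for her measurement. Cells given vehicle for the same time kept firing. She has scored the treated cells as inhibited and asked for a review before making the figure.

Records like these arise when a drug reaches its channels and removes a current that helps bring the membrane to threshold between spikes. The delay before firing changes includes the time to exchange the bath, cross any overlying tissue and block the channels.

That delay can be troublesome in thick adult spinal slices at room temperature. There, 10 µM ZD7288 may need 70–90 minutes to block nearly all of Ih, and an early reading makes dependent cells appear resistant. Her cells, however, are dissociated. The solution reaches their membranes directly, and the response had developed before her measurement window. Her 20-minute application is adequate for this result, and the analysis can proceed in the ordinary way.

1. Confirm that each baseline is stable, and take the control rate from its last five minutes.
2. Confirm regular firing by checking that the standard deviation of the intervals divided by their mean is below 0.5. Use burst onsets if a cell bursts.
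3. Divide the rate during minutes 15–20 of the drug by the control rate. Score a ratio of 0.2 or less as inhibited.
4. Inspect the waveforms as firing slows. Spikes that become rarer while keeping their shape suggest real inhibition, whereas spikes that fade into the noise suggest a lost recording.
5. Apply the same windows to the vehicle cells, and plot both groups together to show any rundown.

Isolated cells have no working network input, so she does not need an added period in synaptic blockers. Extending the drug to 90 minutes would only give more opportunity for deterioration and unwanted drug actions.

She should make the figure as planned, stating the concentration, temperature and exposure. The legend should say that the inhibition supports a role for Ih, since ZD7288 is not selective enough to prove one.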